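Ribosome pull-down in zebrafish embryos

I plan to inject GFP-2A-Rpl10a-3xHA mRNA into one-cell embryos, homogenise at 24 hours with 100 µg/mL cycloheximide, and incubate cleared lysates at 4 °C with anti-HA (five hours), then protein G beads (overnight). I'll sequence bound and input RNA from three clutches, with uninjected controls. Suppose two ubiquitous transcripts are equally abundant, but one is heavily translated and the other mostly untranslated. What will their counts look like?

Your pull-down depends on tagged Rpl10a entering working ribosomes, so it is fair to ask whether the tag could hinder assembly or polysome formation. Rpl10a sits on the exposed L1 stalk of the large subunit and tolerates fusions as large as GFP. Your 2A sequence separates most of the GFP, leaving only the small HA tag. To erase the contrast, that tag would have to exclude nearly all tagged protein from translating ribosomes, which is unlikely. Any unincorporated protein would mainly cost you antibody capacity and yield.

The embryo also starts with a large pool of untagged maternal ribosomes, and your injected mRNA decays. By 24 hours, however, zygotic ribosome production has been running for many hours, and incorporated Rpl10a is stable. Partial labelling is enough. As a rough illustration, if 5% of ribosomes were tagged, a message carrying ten would have a 40% chance of bearing a tag, compared with 5% for a message carrying one and none for a ribosome-free message. Labelling would only be limiting if recovery fell to bead background, which your uninjected controls will show.

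The long incubation could allow some run-off or RNA degradation, but cycloheximide and cold hold ribosomes in place. With the usual magnesium-containing buffer and RNase inhibitor, overnight capture should preserve a difference this large.

You should see similar input counts for the two transcripts, allowing for length, and clearly higher bound counts for the heavily translated one. The mostly untranslated transcript will have a low bound-to-input ratio, though not zero, because of occasional ribosome loading and nonspecific binding. Uninjected pull-downs should yield little of either in absolute terms. You can read the ratios as relative ribosome association, without expecting the fold difference to match protein output exactly.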